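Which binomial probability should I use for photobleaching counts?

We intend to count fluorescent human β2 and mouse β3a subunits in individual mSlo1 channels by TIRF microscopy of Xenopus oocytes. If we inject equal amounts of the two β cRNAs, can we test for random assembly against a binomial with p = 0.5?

Don't assume 0.5. Despite expressing well alone, mouse β3a loses out to human β2 in oocytes by roughly sixfold per unit of cRNA, so even random assembly could fail your test. That figure comes from currents, and your tagged constructs need their own estimate.

Inject β3a at 4, 8, 12 and 24 times β2, with β2:α at 1:1 by weight and matched stocks and oocytes. Set the β2 probability to sQ2/(sQ2 + Q3), where Q2 and Q3 are the β2 and β3a doses. Fit one advantage factor, s, across every mix, then test the binomial.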